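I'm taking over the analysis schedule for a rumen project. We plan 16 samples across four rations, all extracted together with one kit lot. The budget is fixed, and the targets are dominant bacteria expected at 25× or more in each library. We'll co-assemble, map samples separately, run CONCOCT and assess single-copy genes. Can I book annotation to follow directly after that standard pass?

Kit differences between rations would be the usual objection, but everything shares one lot and one session.

A set budget shared among libraries does remind me of another difficulty. If the shares become tiny, sampling noise and pseudocounts can dominate log coverage, and CONCOCT's Gaussian clusters may stop matching genomes. Experience with that varies among labs, so at 1–2× I'd reserve time to check by simulation.

The distortion needs coverage near zero, though, and our 25× is per library. Even a short contig from a target will collect well over a hundred short reads in each sample. A pseudocount barely shifts that, and chance variation is modest. Rare organisms may bin badly, but they aren't what we're after.

These are the conditions that coverage-based binning suits. I'll keep all 16 samples, run CONCOCT with the planned quality check, and book annotation straight afterwards.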